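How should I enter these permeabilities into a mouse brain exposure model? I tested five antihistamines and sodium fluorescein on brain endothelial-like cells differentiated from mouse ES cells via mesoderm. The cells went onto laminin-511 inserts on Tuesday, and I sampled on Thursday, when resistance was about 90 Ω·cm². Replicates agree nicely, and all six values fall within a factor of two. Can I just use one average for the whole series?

Repeat the measurement before modelling anything. With fluorescein crossing about as fast as your drugs, leakage between cells is probably hiding their differences. A two-day wait suits many human iPSC models, whereas your mouse cells take around seven days to tighten.

Reseed at 1 × 10⁶ cells/cm² on 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which should roughly double the mature resistance relative to laminin-511. Replace the medium every day, keeping retinoic acid at 10 µM. Plot blank-subtracted resistance multiplied by area, and run transport where it levels out, within days 5–10. That window comes from a single line, so trust your plot. Aim for at least 300 Ω·cm², but verify that cutoff with a non-transported marker of your drugs' size, because it was used for antibodies.

Divide the receiver accumulation rate by area and donor concentration to get Papp, then apply 1/Pe = 1/Papp − 1/Pblank, where Pblank is for a cell-free insert. Give the model a separate Pe for each drug, and check its predicted ranking in vivo.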